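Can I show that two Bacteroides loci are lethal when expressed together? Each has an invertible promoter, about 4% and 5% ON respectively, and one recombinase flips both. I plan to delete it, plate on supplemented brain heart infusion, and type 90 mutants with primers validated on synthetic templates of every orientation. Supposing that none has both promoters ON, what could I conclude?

Best answer: A blind PCR would be most people's first concern, but your templates show that you can detect each orientation.

The harder issue is that you are reading meaning into an absence from a frozen sample. When switching stops, cells keep the states that they happened to hold, so a state that was scarce beforehand can be missing without doing any harm.

With independent switches, ON/ON starts at 0.2%. Even 90 unrelated mutants would miss it more than four times in five, and siblings would do worse. You could be declaring a healthy genotype lethal.

Give it a fair chance to appear by putting the recombinase back into one deletant temporarily. Expression from a plasmid can erase the visible bias of the wild type, although the reason isn't established. Use a replicating shuttle plasmid, and grow under selection until both orientations of each promoter are abundant. Measure their frequencies by qPCR, since they needn't be equal. Then cure several cultures by passage without antibiotic, and type the plasmid-free clones. If ON/ON is expected at 10%, about 30 clones give a 95% chance of finding it. One healthy isolate that transcribes both loci refutes lethality. If none turns up, try building it by allelic exchange before making the claim.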